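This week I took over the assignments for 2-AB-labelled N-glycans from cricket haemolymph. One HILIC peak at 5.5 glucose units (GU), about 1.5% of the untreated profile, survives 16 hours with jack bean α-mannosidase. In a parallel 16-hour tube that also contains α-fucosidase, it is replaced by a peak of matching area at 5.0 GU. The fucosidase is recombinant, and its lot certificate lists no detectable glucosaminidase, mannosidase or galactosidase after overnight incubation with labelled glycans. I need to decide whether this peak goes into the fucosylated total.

A peak that disappears only after fucosidase is added can mislead when the enzyme comes from tissue such as bovine kidney. Traces of β-N-acetylglucosaminidase in those preparations may uncap a glycan overnight and hand it to mannosidase. Our enzyme is recombinant, and this lot has been shown to lack that activity over a comparable incubation. That route is absent, so I can read the digest in the ordinary way.

First, I will align the traces using their dextran calibration. The two reactions ran in parallel for the same time, so I can attribute the difference between them to the fucosidase.

Second, I will pair the parent with its product. The move from 5.5 to 5.0 GU is the half unit expected for one core fucose, and the matching areas support a simple conversion. With a clean enzyme, that is good evidence of fucose removal.

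Third, I will account for the mannosidase resistance. Core fucose does not shield mannose arms, so something else protects this glycan, and that protection persists in the product. Its position is consistent with a small GlcNAc-capped glycan. I will enter that part of the description as tentative, since the fucose decision does not depend on it.

Fourth, I will take the abundance from the untreated chromatogram, dividing the peak's area by the total glycan area. That gives the roughly 1.5% already measured, which I will add to the other fucosylated peaks.

Last, I will record the enzyme source, lot, incubation time and shift beside the assignment, so that the next reader can see its basis. The entry will say "fucosylated, assigned by fucosidase sensitivity and GU shift". The peak goes into the total, and I can move on to the rest of the table without further digests.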